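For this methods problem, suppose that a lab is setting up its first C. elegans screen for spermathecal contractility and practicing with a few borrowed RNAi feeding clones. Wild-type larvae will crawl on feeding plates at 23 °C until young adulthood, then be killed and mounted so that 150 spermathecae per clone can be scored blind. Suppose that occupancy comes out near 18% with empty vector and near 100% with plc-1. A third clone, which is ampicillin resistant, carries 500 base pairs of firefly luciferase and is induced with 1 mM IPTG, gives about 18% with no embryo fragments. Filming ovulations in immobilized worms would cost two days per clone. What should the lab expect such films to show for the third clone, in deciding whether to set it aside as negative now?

The obvious expectation is normal ovulation, because worms have no firefly luciferase gene and this clone matches empty vector. I want to see whether anything here could make that misleading.

Could the feeding or scoring have failed? The plc-1 result, near 100% against 18%, shows that RNAi reaches the spermatheca under these conditions and that the scorers recognize trapping. It does not prove that the third clone makes double-stranded RNA, but with no intended target, a failure to do so would conceal nothing.

Could the treatment itself do something? Ampicillin, IPTG, the host bacteria and growth at 23 °C are shared with the empty vector in an ordinary feeding comparison, as are killing and mounting, so none should distinguish this clone. Foreign double-stranded RNA does engage the silencing machinery and can compete with another trigger, but no second knockdown is being attempted. A chance match to a worm transcript is possible within 500 base pairs, though it would have to silence a relevant gene appreciably while leaving occupancy unchanged.

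Could a snapshot hide such a defect? Occupancy reflects both how often oocytes enter and how long they stay, so rarer ovulation could offset slower transit. That would require a coincidental cancellation from a clone with no reason to cause either. Valve defects can also sever embryos without raising occupancy, but the absence of fragments argues against that.

Sampling leaves some room for a small effect. The standard error is about the square root of 0.18 × 0.82 ÷ 150, or three percentage points, and somewhat more if the two spermathecae of a worm behave alike. Nothing suggests an effect within that margin, and a few films would be poorly suited to finding one. Immobilization might itself alter ovulation, but should do so equally in controls.

I expect the films to look like empty vector, with normal oocyte entry, a stay of a few minutes and exit of an intact embryo into the uterus. I am highly confident of that, and would set the clone aside as negative now without filming.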